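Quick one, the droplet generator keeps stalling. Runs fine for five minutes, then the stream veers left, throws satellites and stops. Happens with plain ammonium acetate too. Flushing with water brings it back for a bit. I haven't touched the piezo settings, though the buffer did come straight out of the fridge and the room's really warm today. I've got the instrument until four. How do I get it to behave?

My best bet is air coming out of the cold buffer as it warms. A bubble in the nozzle absorbs the piezo pulse and deflects the stream, and flushing only clears it until the next one grows.

1. Bring some buffer to room temperature in a water bath, pass it through a 0.2 µm filter, and degas it for 10 minutes under vacuum or in a sonic bath with the cap loose.
2. Flush with degassed water until no bubbles remain in the capillary or line, and check that the fittings are snug.
3. Load the buffer and run for 15 minutes on your usual piezo settings. If it holds, carry on with samples, letting each aliquot warm up and spinning it briefly first.

If it still stalls, look at the tip on the camera. A bead of liquid or a crust on one side means wetting or deposits, so rinse it and wick it dry without touching the orifice. If the bead returns, lower the feed pressure or reservoir slightly. A clean tip that always fires left suggests debris inside, so backflush if the manual allows.

If you're no further on in an hour, ask for a spare nozzle, or measure your priority samples in three minute bursts with a flush between them.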